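Can a probe distort a cell that grows normally? In Toxoplasma, abundant, tight-binding probes for the lipid PtdIns4P cause secretory vesicles to pile up, probably by sequestering that lipid. The probe then lights up the pile as though it were a native structure. Growth gives no warning, and the disturbance shows on comparison with parasites lacking the probe.

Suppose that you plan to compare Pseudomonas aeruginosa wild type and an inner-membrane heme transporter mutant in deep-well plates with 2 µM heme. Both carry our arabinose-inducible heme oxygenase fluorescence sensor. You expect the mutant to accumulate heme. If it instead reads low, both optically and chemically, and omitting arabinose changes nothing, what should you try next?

Here too, all the cells contain something that withdraws the molecule under study, so their apparent resting state may be artificial. The lipid probe binds its target, while our oxygenase destroys it. Turning expression down can suffice in Toxoplasma, but our construct can distort the comparison even uninduced, possibly through leakage. You could report depletion where the deletion causes accumulation.

Never count uninduced cultures as sensor-free controls. Some mutants keep their direction without the sensor, but a deficit can become an increase.

1. Grow both genotypes in parallel with induced sensor, uninduced sensor and empty vector.
2. Measure heme chemically per unit biomass, and calculate R, mutant divided by wild type, for each condition.
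3. Estimate log(R with sensor) − log(R without), with a confidence interval from biological replicates. A clear departure from zero indicates dependence on the construct.
4. Confirm the empty-vector R by both pyridine hemochrome and porphyrin fluorescence, and report only that as the deletion's effect.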